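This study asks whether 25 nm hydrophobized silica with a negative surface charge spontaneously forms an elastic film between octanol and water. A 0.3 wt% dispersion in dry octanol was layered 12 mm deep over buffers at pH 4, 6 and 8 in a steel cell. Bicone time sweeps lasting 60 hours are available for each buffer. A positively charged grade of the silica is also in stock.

Modulus growth alone will not count as adsorption. Water dissolving in octanol may aggregate the silica, depositing it even on a repelling interface, and the bicone also senses this deposit. Persistence after presaturation will not count either, because wet oil may accelerate settling.

We will first hold dispersions for 60 hours in steel vessels at 12 mm oil depth, using dry oil, partly wet oil, saturated oil and dry oil over each buffer. Haze and supernatant concentration will be logged throughout. The deposit in monolayers will be N ≈ ΔcH/(0.6ρd), for lost mass concentration Δc, depth H, particle density ρ and diameter d. If water promotes settling, analysis will stop before deposition becomes appreciable. Existing evidence is too limited to supply that cutoff.

Adsorption will be assessed by pendant drop at each pH, against particle-free oil and the positive grade. Reduced tension will support adsorption after impurities are excluded. Unchanged tension with haze and no plateau will be reported as probable sedimentation without evidence of spontaneous adsorption, while acknowledging that sparse coverage could go undetected.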